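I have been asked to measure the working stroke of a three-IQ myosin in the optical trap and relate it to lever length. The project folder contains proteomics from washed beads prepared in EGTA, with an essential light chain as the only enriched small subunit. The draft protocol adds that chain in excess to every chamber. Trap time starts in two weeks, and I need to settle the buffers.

My stroke measurement depends on a fully occupied lever, and those beads only identify its most persistent passenger. Calmodulin might cover two sites in EGTA yet wash away completely. Before trapping, I'll compare pulldowns in 1 mM calcium and 1 mM EGTA against an IQ-less construct. Even without a calmodulin hit, I'll measure gliding in EGTA across 0–10 µM calmodulin, then titrate the essential chain with and without it. If calmodulin restores speed and surplus essential chain lowers it, I'll coexpress the essential chain and supplement my calcium-free chambers with saturating calmodulin alone.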